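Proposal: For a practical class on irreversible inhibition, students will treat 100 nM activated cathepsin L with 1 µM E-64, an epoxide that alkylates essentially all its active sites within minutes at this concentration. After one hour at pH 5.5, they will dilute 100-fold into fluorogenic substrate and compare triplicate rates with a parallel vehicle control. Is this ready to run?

Review: I paused over the lone time point, because a capacity that develops gradually can be missed by testing too soon. Brain slices from old rats, for example, seem poor at weakening their synapses four hours after cutting, yet nearly match younger ones by six. With cathepsin L, mild unsaturated esters can look reversible at one hour and irreversible at twelve, probably because bond formation trails far behind binding.

For that to happen, the chemistry must be unfinished at dilution. E-64 completes its reaction within minutes, so the hour is ample and leaves no pool of merely bound enzyme to recover. Run the class as written, and have students report the preincubation time beside their recovery, which should be negligible.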